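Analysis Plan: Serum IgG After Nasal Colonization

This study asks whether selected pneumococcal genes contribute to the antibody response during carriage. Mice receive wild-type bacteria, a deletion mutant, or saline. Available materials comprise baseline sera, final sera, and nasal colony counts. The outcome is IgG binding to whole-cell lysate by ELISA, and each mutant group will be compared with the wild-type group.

No gene will be reported as having no effect until sera have been tested on both biofilm and planktonic lysates. Carriage antibodies arise against bacteria growing in aggregates and biofilms. Conventional mid-log lysate represents those antigens incompletely, which can lower signals and erase group differences.

1. We will qualify the coating strain first, because poor biofilm formers yield little additional signal. Washed, dried 24-hour cultures will be stained with 0.1% crystal violet and rinsed, and the dye will be dissolved in acidified ethanol and read at 595 nm. Wild-type lysates will serve all groups, with a strong former added if necessary.
2. Cultures will be diluted 1:100 in Todd-Hewitt broth containing 0.5% yeast extract and left in 100 mm polystyrene dishes for 24 hours at 37°C in 5% CO₂. After two gentle PBS washes, adherent cells will be collected in 1 mL PBS and pelleted.
3. Parallel planktonic cells will be harvested at an optical density of 0.3–0.5.
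4. Both pellets will be lysed at 37°C until clear, in Tris-buffered saline with 1% Triton X-100 plus deoxycholate and SDS.
5. Following BCA measurement and a stained-gel loading check, each lysate will be coated at 2 µg/mL in PBS overnight at 4°C, with minimal, matched detergent.
6. All sera will be titrated around 1:1,000 on both coatings to avoid saturation. Naive sera must remain low, and an unencapsulated derivative will be used to assess capsule's contribution.
7. We will compare groups on each coating, alongside carriage density. Each animal's ratio will be calculated as (biofilm signal − background) / (planktonic signal − background) and flagged when the denominator approaches zero.

The evidence for this approach is limited, and no general correction factor will be applied. Dish biofilms differ from nasal ones, the preparations differ in age, and a mutant's biofilm defect need not reduce its antibody response.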